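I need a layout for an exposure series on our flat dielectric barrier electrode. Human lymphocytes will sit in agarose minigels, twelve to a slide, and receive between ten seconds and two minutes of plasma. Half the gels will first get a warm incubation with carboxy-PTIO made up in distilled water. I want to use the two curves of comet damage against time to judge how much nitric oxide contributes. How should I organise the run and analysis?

A comet score reflects damage from everything that happens to a cell, including the pretreatment. My scavenger curve will therefore contain whatever the water and carboxy-PTIO do before the electrode is switched on. Although the compound protects plasmid almost completely at about 0.1 mM, applying it from a 1 mM distilled-water stock for 30 minutes at 37 °C gives embedded lymphocytes about 60% damage. Plasma leaves that score much the same, so two exposed curves alone cannot answer my question.

Labs disagree here, and in some cells and assays the compound is harmless or lowers damage. I need to check my own preparation.

First, I will run unexposed gels with buffer, vehicle and scavenger, plus a positive control such as hydrogen peroxide to show that the assay detects breaks. Cells, dose, embedding and incubation must match the exposure series. The scavenger-only gel matters most, because it decides whether I can interpret the curves.

Second, I will compare raw scores. If vehicle exceeds buffer, I must fix the vehicle, for instance by trying an isotonic one. If scavenger exceeds vehicle, the reagent is adding damage.

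Third, I will leave any high baseline in the plot. Subtracting it from a high, flat curve would give a line near zero, which would look like complete protection in badly damaged cells.

Fourth, if the reagent adds damage, I will start by trying a lower concentration or a shorter incubation. There may be no condition that is both harmless and effective, so I will repeat the unexposed control after each change. I will also confirm that the new dose still protects plasmid, though that does not prove it works in cells.

Finally, if the scavenger-only control is clean, I will compare the curves and interpret protection as usual. If it stays high, or I lose those gels, I will report nitric oxide's contribution in cells as undetermined.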